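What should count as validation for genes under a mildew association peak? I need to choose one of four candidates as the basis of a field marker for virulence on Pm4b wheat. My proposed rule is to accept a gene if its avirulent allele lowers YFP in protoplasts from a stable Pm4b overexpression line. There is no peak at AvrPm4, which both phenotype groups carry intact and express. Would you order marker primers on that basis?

I would not, because that rule rejects the right gene. Virulence on Pm4 is associated with SvrPm4, which suppresses the response to AvrPm4 and does not itself kill Pm4b cells. All four candidates could fail your test even though the peak is real.

Validate by rescue as well. Check that AvrPm4 lowers YFP in your line, then co-transfect it with each candidate, testing the virulent and avirulent alleles in separate wells. Keep your candidate-only wells, and fill every mix to the same DNA amount with GUS plasmid. The comparison that counts is AvrPm4 plus candidate against AvrPm4 plus filler.

Expect less death with the GBR_JIW2 allele of SvrPm4 and no reduction with the CHE_96224 allele. Whether the latter protein just accumulates poorly is an open question, so avoid claiming a mechanism. You also cannot assume that other variants suppress, so assay any additional ones in your collection.

Build the marker on the gene that shows allele-specific rescue, provided its genotype also matches how your isolates grow on Pm4b leaves.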